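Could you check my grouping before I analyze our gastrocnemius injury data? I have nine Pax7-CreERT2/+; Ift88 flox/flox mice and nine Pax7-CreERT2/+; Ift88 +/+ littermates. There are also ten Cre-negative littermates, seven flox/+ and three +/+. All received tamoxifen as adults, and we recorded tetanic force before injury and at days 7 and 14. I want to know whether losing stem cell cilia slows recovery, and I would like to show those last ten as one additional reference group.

Your grouping is fine, so go ahead and combine the ten.

The time to worry about flox/+ mice is when they also carry Cre and have received tamoxifen. Their muscle stem cells then lose one Ift88 copy, which can reduce both ciliation and regeneration, and counting them as controls makes the knockout effect look smaller. Your seven flox/+ mice have no Cre. Nothing has been excised, and they retain two working copies, just like the three +/+ mice beside them.

Start by dividing each animal's force at days 7 and 14 by its own force before injury. For your main result, compare the nine knockouts with the nine Cre-positive +/+ littermates, and report the difference and its confidence interval at each time. Those groups share both the driver and tamoxifen exposure, so the comparison isolates Ift88 deletion.

Then plot the ten Cre-negative animals together as planned. They show recovery without the driver, while your Cre-positive controls account for any effect of the driver itself.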